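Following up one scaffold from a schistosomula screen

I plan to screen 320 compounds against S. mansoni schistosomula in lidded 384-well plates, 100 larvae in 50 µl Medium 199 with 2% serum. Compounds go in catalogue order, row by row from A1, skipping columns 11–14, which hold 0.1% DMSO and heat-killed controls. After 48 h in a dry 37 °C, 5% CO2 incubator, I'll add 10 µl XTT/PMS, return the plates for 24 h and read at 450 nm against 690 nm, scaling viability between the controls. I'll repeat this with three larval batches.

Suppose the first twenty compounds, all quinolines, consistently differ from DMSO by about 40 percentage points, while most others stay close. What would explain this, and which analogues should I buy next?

XTT reports how much formazan the larvae produce, so it responds to anything that changes their metabolism or the reagent's chemistry. Scaling to controls works only if the test and control wells experience the same conditions. In a dry incubator, a lidded 384-well plate loses water fastest around its perimeter, and over 72 h an outer well can lose a substantial part of its 50–60 µl. That concentrates salts and compound, stresses the larvae and alters colour development.

Skipping four columns leaves twenty compound wells per row, so your twenty quinolines occupy exactly row A. All of them sit on the edge, while most of the controls sit inside. Evaporation could plausibly produce a 40-point difference, and three larval batches would reproduce it because the layout never changes.

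An edge effect is therefore the leading suspect, and you should not buy analogues yet. Quinolines can be active against schistosomes, but twenty different ones giving nearly the same shift is more suggestive of a shared position than of a structure-activity relationship.

Your existing plates will help. Map the raw absorbances, compare the controls in A11–A14 with the same controls in interior rows, and look at row P and columns 1 and 24. Those hold only 48 other compounds, so they could all be shifted while most of the library looks normal. If they move with row A, position is the likely explanation. If they look normal, the quinolines become much more credible.

Then retest the twenty in randomised interior wells with interspersed controls, using a humidified incubator and filling the outer two rows and columns with medium. Include larva-free compound blanks and inspect the larvae under a microscope. Choose analogues only around compounds that still reduce viability in a dose-dependent way after being moved.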